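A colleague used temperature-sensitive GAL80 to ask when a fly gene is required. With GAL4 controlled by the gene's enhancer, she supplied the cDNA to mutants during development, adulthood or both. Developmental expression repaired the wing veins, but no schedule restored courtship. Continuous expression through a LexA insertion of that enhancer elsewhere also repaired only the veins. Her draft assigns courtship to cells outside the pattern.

That conclusion is premature. The enhancer fragment could itself suppress courtship while allowing complete vein rescue. GAL80 restrains GAL4 activity but leaves that DNA present on every schedule, and the LexA line carries it too.

She should score courtship with each driver alone in gene-normal flies against noncarriers, matching background, temperature and rescue copy number. She should then repeat the schedules without the fragment, using an unrelated enhancer that demonstrably covers the same cells and is harmless alone. If courtship returns, the original cells may have been sufficient all along.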